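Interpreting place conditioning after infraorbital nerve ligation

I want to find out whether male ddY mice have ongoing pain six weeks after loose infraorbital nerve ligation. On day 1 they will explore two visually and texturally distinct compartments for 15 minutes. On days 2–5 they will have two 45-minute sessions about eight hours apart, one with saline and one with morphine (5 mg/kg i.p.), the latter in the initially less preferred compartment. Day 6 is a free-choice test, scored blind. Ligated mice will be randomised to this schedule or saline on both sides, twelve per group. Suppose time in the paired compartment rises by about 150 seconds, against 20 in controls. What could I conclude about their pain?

Let's draw out the logic of the assay. An animal in pain gets relief in one compartment, finds that rewarding and returns there. To read preference as evidence of pain, we need a treatment that is not rewarding without pain. That is why this approach normally uses agents such as local lidocaine or spinal clonidine, at doses that leave uninjured animals indifferent.

Does systemic morphine have that property? It disinhibits midbrain dopamine neurons whether or not a nerve is injured, and 5 mg/kg is an ordinary dose for producing place preference in healthy mice. Our effect is about 130 seconds beyond controls in a 900-second test, comfortably within what four morphine pairings could produce alone. If we imagine that every mouse had fully recovered by week six, we could still see these numbers. Both groups are ligated, so their comparison cannot separate drug reward from relief.

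We should also consider pairing with the less preferred side, since habituation and regression to the mean can raise time there. The saline group puts that drift at about 20 seconds, far too little to explain 150, so the drug effect itself stands.

We can conclude that morphine conditions a place preference in ligated mice, but this neither establishes nor excludes ongoing pain. To answer that question, we should compare ligated and sham-operated mice, each randomised to vehicle or an analgesic with little intrinsic reward, such as gabapentin at a non-sedating dose confirmed to be neutral in shams. Preference specific to ligated mice, tested as a surgery-by-treatment interaction, would support ongoing pain. Simply adding shams to the morphine experiment would be less decisive, because nerve injury can itself alter opioid reward.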